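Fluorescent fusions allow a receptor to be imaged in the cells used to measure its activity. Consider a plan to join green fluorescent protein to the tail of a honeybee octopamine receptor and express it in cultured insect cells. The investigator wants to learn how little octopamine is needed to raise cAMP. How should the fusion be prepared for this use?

First, run full octopamine curves for tagged and untagged receptor together, at similar surface expression. A shift towards higher concentrations, exceeding variation between repeats and clones, means the tag impairs signalling. One saturating dose can conceal this. In stable HEK293 lines, human A2A with a bulky C-terminal purification cassette reaches a comparable cAMP maximum but needs about 20 to 30 times more agonist than with N-terminal placement. That pattern is not established for fluorescent proteins or insect receptors, so adopt the honeybee fusion if its own curve shows preserved potency.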